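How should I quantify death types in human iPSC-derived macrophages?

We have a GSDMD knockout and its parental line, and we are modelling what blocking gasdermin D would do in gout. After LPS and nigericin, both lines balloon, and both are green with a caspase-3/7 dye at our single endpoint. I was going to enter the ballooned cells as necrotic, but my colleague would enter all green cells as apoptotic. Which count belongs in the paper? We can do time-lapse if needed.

Neither count is safe. Pyroptotic macrophages also cleave caspase-3/7 substrates, so green at the endpoint settles nothing. Meanwhile, nigericin can balloon GSDMD-deficient cells whose apoptotic caspases are active, most likely through its own osmotic action. The two changes that matter are switching to ATP and timing the green signal against membrane failure.

This advice comes from mouse macrophages, and reports from different groups are mixed. Start with a pilot of both triggers in your lines. Confirm that ATP activates NLRP3 in the parental cells, and compare knockout morphology with caspase-3 and caspase-8 cleavage. Then work from the mouse conditions:

1. Give both lines 100 ng/mL LPS for three hours. Set aside wells that will get an NLRP3 inhibitor before ATP, since ATP can change cell shape directly through its receptor.
2. Put in your green dye and 0.1 µg/mL propidium iodide (PI) with two hours of priming left.
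3. Capture a starting frame, add 5 mM ATP, and resume straight away at intervals of a few minutes. Keep some wells going beyond two hours to see late rupture.
4. For every cell, compute lag = first PI-positive time − first green time. There is no established cutoff, so treat the spread of parental lags as simultaneous.
5. Enter cells that shrink and fragment with a clearly positive lag as apoptotic, including those that burst afterwards. Enter swollen cells with simultaneous signals as primary lysis. List mismatches as ambiguous, and leave brief blebbing out of the death count.
6. Plot both positive counts over time as fractions of a detergent-permeabilized well of the same line and density. In mouse knockouts, green runs about an hour ahead, though your interval may differ.

The dye can be slow to enter intact cells. If shrunken cells show surprisingly short lags, look for annexin V binding while PI is still excluded.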